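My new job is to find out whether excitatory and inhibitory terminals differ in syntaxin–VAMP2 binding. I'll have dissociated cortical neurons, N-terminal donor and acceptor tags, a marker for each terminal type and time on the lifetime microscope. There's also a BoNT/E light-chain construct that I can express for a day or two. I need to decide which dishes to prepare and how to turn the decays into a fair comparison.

The first thing to settle is what counts as no binding. It would be convenient to use the BoNT/E boutons, but cutting SNAP-25 only about halves bouton FRET in cortical cultures, from 30–35% bound to 12–16%. The shafts do go to zero, which makes the control look more complete than it is. If I subtracted the treated boutons, I'd lose a signal comparable to the whole normal gap between bouton and shaft. I also don't know that the two terminal types keep equal amounts, so I could create a difference or hide one.

That means three sets of dishes: donor alone, both tags, and both tags plus light chain. I'll keep the acceptor near endogenous levels and matched between groups.

I'll get the unquenched lifetime from donor-only boutons of each type, then fit everything else against it. Next I'll look at the treated shafts. They should be indistinguishable from donor-only, and if they aren't, I have a cleavage problem to fix. Should my untreated shafts be too low for that test, I'll stain for intact SNAP-25.

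Then come the treated boutons. If they sit at the donor-only level, I have no detectable remainder. If they're clearly above it, as I expect, I'll record toxin-resistant FRET for each type. I mustn't write "release-ready", because these terminals can't release. I can't write "binary complexes" either, since even convincing loss of staining only speaks for the bulk of the SNAP-25.

For a pre-fusion estimate, I'll take each untreated bouton's bound fraction minus that of its neighbouring shaft, assuming post-fusion complexes are equally abundant in both. I expect an average near 10–14 points with a lot of spread, so I'll need many boutons across independent cultures.

My main comparison will be untreated excitatory against untreated inhibitory boutons, each on its donor-only zero, and I'll book the extra dishes now.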